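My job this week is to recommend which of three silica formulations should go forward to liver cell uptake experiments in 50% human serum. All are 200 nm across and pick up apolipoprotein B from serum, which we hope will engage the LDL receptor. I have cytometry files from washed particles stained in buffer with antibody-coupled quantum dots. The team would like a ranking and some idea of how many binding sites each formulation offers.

The cells will meet these particles in serum, so that is where I must rank them. Buffer counts could be ten to twenty times too high, even if no apolipoprotein leaves the surface. That range comes from few targets, and I cannot assume one correction fits all three formulations.

I need serum depleted of apolipoprotein B, assayed for leftovers that would compete. For each formulation, I will titrate probe in buffer and in 50% depleted serum, agitate for an hour at 37 °C, and acquire without washing. Our cytometer barely sees individual particles, so I will concentrate them until their combined scatter clears the probe-only blank, then hold concentration and settings steady. My ranking will use background-subtracted serum plateaus, which may be just 5–20% of those in buffer.

Two extra tubes per formulation will explain any fall. Serum exposure, washing and then buffer staining tests whether the protein stayed. Staining, washing and then adding serum tests optical interference. Full signal in both points to hindered binding. Even the winner must still demonstrate receptor binding and uptake.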